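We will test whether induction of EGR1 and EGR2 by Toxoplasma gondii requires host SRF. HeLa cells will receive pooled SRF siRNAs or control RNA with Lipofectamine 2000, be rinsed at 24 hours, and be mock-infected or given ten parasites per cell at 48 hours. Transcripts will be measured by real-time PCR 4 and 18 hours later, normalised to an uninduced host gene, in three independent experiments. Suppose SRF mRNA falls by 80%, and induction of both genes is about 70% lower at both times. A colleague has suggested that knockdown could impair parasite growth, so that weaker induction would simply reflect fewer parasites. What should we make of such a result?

If I wrongly concluded that SRF was needed, what would my controls have missed? None counts parasites, so your colleague's idea deserves a look. But Toxoplasma takes roughly six to eight hours to divide, and at 4 hours there has been almost no replication to impair. Slower growth could affect the 18-hour result, yet it can't explain the same 70% loss at 4 hours.

Could fewer parasites have entered? SRF regulates the host cytoskeleton, but invasion is driven mainly by the parasite. Entry would need to fall about threefold, and probably more at ten parasites per cell, which seems unlikely after a partial knockdown.

An off-target siRNA effect would also escape these controls. However, both EGR promoters contain serum response elements, so losing SRF is a much simpler explanation than an accidental hit on the same pathway.

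I'd take the result as good evidence that full induction of EGR1 and EGR2 requires host SRF, and that impaired parasite growth doesn't explain it. The remaining 30% may reflect residual SRF, so it doesn't establish a separate pathway. Counting intracellular parasites at 4 hours and rescuing with siRNA-resistant SRF would strengthen the case, and I'd expect both to support it.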